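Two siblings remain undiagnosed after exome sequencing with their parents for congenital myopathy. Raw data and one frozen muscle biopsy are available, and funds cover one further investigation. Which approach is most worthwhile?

I would spend the money on RNA sequencing of the muscle. It can reveal abnormal splicing, reduced expression and loss of one allele's transcript, exposing variants that exomes miss or misread. Published yields in unsolved muscle disease are roughly a third, and are best when there is already a candidate.

First, reanalyse the exomes, which costs only time. Use current gene lists, call copy number changes, and look for single shared hits in recessive genes, especially NEB, TTN and RYR1. Include congenital myasthenic and muscular dystrophy genes, and identify regions where the siblings share both parental haplotypes. List rare heterozygous pairs the siblings share across all genes before using the parents to phase them. If a variant is called in neither parent, inspect their reads before rejecting it, since callers can miss a carrier, especially beside a repeat.

For the RNA work:

- Check a section to confirm that the sample is mostly muscle, keep it frozen while cutting, and save some for protein studies.
- Aim for a RIN of about 7 or above and 50 to 100 million read pairs from a stranded poly(A) library. Use ribosomal depletion if the RNA is partly degraded.
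- Choose a laboratory with comparable muscle controls, since FRASER and OUTRIDER need dozens of samples to detect outliers.
- Confirm findings by RT-PCR, then Sanger sequence the underlying DNA variant in the family.

Choose genome sequencing instead if the biopsy is badly degraded or largely fat and fibrosis, or if reanalysis suggests a structural variant. Checking the tissue before committing keeps that option open.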